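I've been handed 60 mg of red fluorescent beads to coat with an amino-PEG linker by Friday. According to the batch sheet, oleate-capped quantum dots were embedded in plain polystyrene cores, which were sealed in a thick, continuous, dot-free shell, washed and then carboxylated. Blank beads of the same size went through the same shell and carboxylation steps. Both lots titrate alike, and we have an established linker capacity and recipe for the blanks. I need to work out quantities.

I'll take the established capacity of the blanks as my planning figure and scale the recipe to my bead mass. The order of manufacture is what makes that reasonable.

I would hesitate if the dots had been swollen into beads that already carried carboxyls, or had been present while a carboxylated bead was forming. In those preparations they can gather at the surface and take sites out of use, with no drop in titration to give it away. Here they were sealed in before any surface carboxyls existed. The linker will meet the same shell on both lots, so I see no reason for a correction factor or a separate capacity assay.

That leaves a routine job.

1. I'll check the suspension's solids content so that I know what mass I am pipetting. I'll use 50 mg and hold back 10 mg.
2. I'll multiply 50 mg by the blanks' coupling capacity in nmol/mg, then by the recipe's usual molar excess, to get the nanomoles of linker required. Multiplying that by the molar mass in g/mol and dividing by a million gives the milligrams to weigh.
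3. I'll wash the beads into MES at pH 5 and make sure that they are fully dispersed.
4. I'll dissolve EDC and sulfo-NHS just before use, add both in excess, and mix for the time our recipe specifies.
5. I'll pellet the beads, move them promptly into phosphate at pH 8 containing the linker, and rotate them overnight. Tris and glycine must stay out of this step because their amines would compete.
6. In the morning I'll quench, wash away free linker, and resuspend in storage buffer.

Before handing them over, I'll do our normal checks for clumping and brightness, then label the tube and store it cold in the dark.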